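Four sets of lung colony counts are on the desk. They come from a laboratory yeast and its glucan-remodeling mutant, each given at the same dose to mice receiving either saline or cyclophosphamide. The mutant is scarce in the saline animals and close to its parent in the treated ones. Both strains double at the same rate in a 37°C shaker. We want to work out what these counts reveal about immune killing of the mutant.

Counts reflect growth minus removal. With temperature-dependent growth rate r and immune killing rate k, both averaged over time t, a simple model gives ln N = ln N0 + (r − k)t. Subtracting mutant from parent gives the mean log10 deficit:

D = [(r_parent − r_mutant) + (k_mutant − k_parent)]t/2.303.

Reading D as killing requires the first difference to vanish. The shaker establishes this only at 37°C, yet mice approach 38°C nightly, where a mutant may fail. Cyclophosphamide can remove about 1°C as well as leukocytes, so it can shrink either difference.

We must therefore measure the growth term separately. Compare parent, mutant and complement in liquid and on agar at their usual temperature and a verified 36, 37, 38 and 39°C, in at least three runs. Read the mutant-to-parent rate ratio against each group's measured day and night core temperatures.

If cooling improves that ratio, warm treated mice to match controls. A returning deficit supports temperature, while continued rescue supports immunity or another drug action. This test matters because thermal rescue remains largely an inference.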